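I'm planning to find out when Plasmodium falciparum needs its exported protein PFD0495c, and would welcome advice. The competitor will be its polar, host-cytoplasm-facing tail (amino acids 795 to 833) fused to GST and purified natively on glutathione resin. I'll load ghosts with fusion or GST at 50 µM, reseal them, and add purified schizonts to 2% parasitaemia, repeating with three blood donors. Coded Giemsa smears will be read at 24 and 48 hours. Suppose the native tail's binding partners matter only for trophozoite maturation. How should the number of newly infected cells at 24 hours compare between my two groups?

Your 24-hour smear counts cells containing a stained parasite, so it reflects schizont rupture, invasion and early survival. It does not require that the parasite be able to mature later. Allowing several hours for the schizonts to rupture, most new parasites will be roughly 12 to 22 hours old, and so will still be rings or just approaching the trophozoite transition. The schizonts themselves sit in unloaded cells, so the competitor should not affect their egress.

One concern is that a maturation block could already be removing parasites from the count. For that to matter, a substantial fraction would have to reach the sensitive stage, die and become unrecognisable by 24 hours. There is little time for that, and a recently stalled parasite still stains. Count all newly infected cells, record their stages separately, and exclude leftover schizonts.

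Another is that the fusion preparation could make the ghosts poorer hosts, lowering the count without any specific competition. That would require a sizeable difference in resealing or toxicity between the two preparations. With a short polar tail, native purification and equimolar GST in the same buffer, there is little reason to expect one, and the general cost of making ghosts falls on both groups.

Under your supposition, the number of newly infected cells at 24 hours should be about the same with the fusion as with GST. An inactive competitor would give that result too, so the evidence for a maturation role must come from the 48-hour smear. There, GST controls should have progressed to pigmented trophozoites and schizonts, while effective competition should leave stalled rings or stunted trophozoites. Compare stages at that point, because total parasitaemia may not diverge until the controls reinvade.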